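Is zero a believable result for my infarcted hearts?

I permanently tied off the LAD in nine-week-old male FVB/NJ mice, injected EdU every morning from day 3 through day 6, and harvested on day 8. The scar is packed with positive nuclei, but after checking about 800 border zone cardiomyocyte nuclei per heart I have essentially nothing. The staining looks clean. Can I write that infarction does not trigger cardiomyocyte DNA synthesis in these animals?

**Best answer:** Not yet, because your EdU was gone before the main response. In this model, synthesis peaks around days 12–15, and first-week injections catch about a tenth as much at best. Repeat with 200 µg intraperitoneally on each of those four days and harvest on day 17.

Even then, expect only about 0.5% of border and 2% of infarct cardiomyocyte nuclei to label. Count roughly 5,500 and 1,300 respectively for 20% counting error. The exact dates have thin support, so add flanking windows if you can.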